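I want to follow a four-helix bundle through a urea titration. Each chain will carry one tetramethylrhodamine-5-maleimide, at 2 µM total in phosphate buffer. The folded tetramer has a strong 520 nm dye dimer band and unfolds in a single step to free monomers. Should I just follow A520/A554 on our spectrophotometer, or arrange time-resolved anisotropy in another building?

Closely tethered probes on a packed structure do raise a question, because their pairing depends on orientation as well as distance. If the structure loosens while keeping them within reach, they can pair more readily. That is probably why rhodamine stacking can increase when a channel gate opens.

It takes a loosened but still assembled state, though, and your bundle goes directly to free monomers. Each dye then leaves on its own chain. At 2 µM, rhodamines on separate, unassociated chains hardly dimerize, however freely they rotate. The band that is present in the tetramer will therefore fade as the chains separate.

Use your spectrophotometer. Let each sample equilibrate, subtract a matching urea blank, and plot the ratio against denaturant, reading its decline as dissociation in the ordinary way.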